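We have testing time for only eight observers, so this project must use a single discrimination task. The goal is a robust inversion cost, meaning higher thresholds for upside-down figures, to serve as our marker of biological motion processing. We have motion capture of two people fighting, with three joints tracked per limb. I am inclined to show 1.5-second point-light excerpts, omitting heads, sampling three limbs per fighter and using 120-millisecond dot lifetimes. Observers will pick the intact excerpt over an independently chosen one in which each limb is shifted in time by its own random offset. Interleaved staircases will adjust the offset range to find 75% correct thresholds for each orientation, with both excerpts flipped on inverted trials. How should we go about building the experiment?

An inversion cost appears only if the information separating your two excerpts is easier to use upright. The classic effect comes largely from walkers set against displays whose individual dots are scrambled, disrupting the structure within limbs. Your manipulation is different, because shifting a whole limb keeps its three joints in step. Every arm still punches naturally and every leg still kicks naturally in both alternatives.

Observers must therefore judge timing between limbs. In walking, that timing follows a familiar fixed pattern, but in fighting it varies widely, and you show only three limbs per fighter in independently chosen excerpts. People may need large offsets and then rely on whether the limbs travel together as a cluster. That cue survives inversion, while any upright advantage in recognizing a naturally moving limb applies equally to both alternatives. You could get orderly thresholds with little difference between orientations.

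Shifting each joint separately would break the articulation of the limb, making that upright advantage useful. It also makes distances between joints fluctuate, which is visible either way up. However, 120-millisecond lifetimes leave little time to track those distances, so I would expect this shortcut to be weak.

The missing heads worry me less, since limb motion carries the action and omitting heads removes an easy positional landmark. Eight observers are also enough for a large effect within subjects. A paired test has about 80% power when the mean cost is roughly 1.2 times its standard deviation across people, though it would probably miss a small one.

I would build the task with an independent time offset for each joint, keeping your other display settings and interleaved staircases, and compare log thresholds between orientations. I am moderately confident that whole-limb shifts risk a weak or absent inversion cost and that joint shifts are the better use of your single task. Try it briefly on yourself first to make sure the offset range lets inverted performance reach 75% correct.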